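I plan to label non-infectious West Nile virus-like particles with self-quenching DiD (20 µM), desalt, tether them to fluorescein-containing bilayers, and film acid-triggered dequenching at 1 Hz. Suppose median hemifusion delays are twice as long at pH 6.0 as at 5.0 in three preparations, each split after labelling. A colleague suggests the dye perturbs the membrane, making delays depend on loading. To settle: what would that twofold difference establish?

I can see why the dye is suspect, since self-quenching requires enough DiD to potentially alter lipid packing and shift absolute delays. But each preparation is split after labelling, so both pH groups start with the same loading distribution. A dye effect that scales all delays cancels in the ratio. To create a twofold difference, the dye would have to act very differently at the two pH values, or very differently loaded subsets would have to fuse. Neither seems as likely as the known proton dependence of envelope protein activation. Plotting delay against initial brightness offers a rough check, although quenching and particle size blur that measure.

I also wonder about timing. Filming at 1 Hz and taking time zero from the fluorescein drop introduces roughly a second of uncertainty. That matters if the medians are only a few seconds, but it cannot explain a doubling across tens of seconds.

I would take the result as establishing that, among labelled particles that hemifuse, lipid mixing is reproducibly about twice as slow at pH 6.0 as at 5.0. Dye loading is not a persuasive alternative explanation. The result does not establish the absolute delays of unlabelled particles or identify which step slows.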